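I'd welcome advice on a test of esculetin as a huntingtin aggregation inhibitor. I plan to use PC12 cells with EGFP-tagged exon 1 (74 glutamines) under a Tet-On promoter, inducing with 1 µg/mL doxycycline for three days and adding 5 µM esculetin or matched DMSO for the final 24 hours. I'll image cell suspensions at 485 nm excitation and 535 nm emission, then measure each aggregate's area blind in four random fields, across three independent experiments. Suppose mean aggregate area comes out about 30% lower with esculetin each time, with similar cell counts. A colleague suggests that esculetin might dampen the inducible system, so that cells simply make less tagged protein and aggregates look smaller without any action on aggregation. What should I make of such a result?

The obvious reading is that esculetin limits the build-up of huntingtin aggregates. The effect repeats across three experiments, was measured blind against matched vehicle, and comes without evident cell loss.

Your colleague's idea could undo that, because aggregate growth depends on protein supply, so consider how much suppression it would take. Both groups receive two identical days of induction before esculetin arrives. The protein already made is fairly long-lived, especially once aggregated, and existing mRNA would go on being translated for hours. For roughly round inclusions, 30% less area means about 40% less volume. The final day plausibly supplies a third to a half of the protein, so esculetin would have to shut off most new production, and quickly. These estimates are rough, and aggregation is not linear in concentration, but slight dampening would struggle to produce your result.

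Such a strong block is unlikely. Doxycycline at 1 µg/mL is normally at or near saturation, and there is no evident reason for 5 µM of this coumarin to disable the transactivator. If your images are unsaturated, total EGFP fluorescence per cell, diffuse signal included, would readily show your colleague whether production had collapsed.

I would therefore keep the straightforward reading. Esculetin reduces mean aggregate size by about 30% in these cells, which is good initial evidence that it limits aggregate accumulation, whether by acting on huntingtin directly or through the cell's handling of it.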